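A volunteer keeps pressing the left button after the reward has moved to the right. The usual analysis calls this exploration, since she is choosing the option now valued less. Yet habit produces the same presses, so a more habitual group scores as more exploratory. Testing before the switch helps to separate them.

Whenever two influences move one number, we need an observation on which they act differently.

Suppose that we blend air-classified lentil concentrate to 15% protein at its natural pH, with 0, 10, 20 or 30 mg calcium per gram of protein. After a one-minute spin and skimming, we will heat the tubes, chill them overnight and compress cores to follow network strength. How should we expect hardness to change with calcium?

Resistance to crushing reflects both a solid and its gaps, so whichever sample has fewer gaps gains apparent strength. Hardness is our exploration score, and void content is the unnoticed habit.

Expect the calcium gels to be softer. This direction is a fact about these concentrates, and isolates can do the opposite. Calcium weakly gels the suspension, which can retain air despite spinning and skimming. Heat then grows the bubbles, where pressure would reduce them. The voids probably explain the softness, although coarse aggregation may contribute. Before recording a weaker network, do the following.

1. Test the unheated suspensions. A loss modulus below the storage modulus warns of air retention.
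2. Measure each set gel's storage modulus at 1 rad/s in the linear range, where voids generally matter less.
3. Photograph cross-sections at every dose.
4. Suspect defects if hardness drops while modulus holds and voids enlarge.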